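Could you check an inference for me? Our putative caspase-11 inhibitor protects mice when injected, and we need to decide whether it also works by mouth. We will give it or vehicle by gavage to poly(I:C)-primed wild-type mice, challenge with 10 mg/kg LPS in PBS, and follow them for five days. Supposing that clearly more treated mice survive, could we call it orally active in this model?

Your endpoint can be prevented in more than one way, and such endpoints cannot reveal which way a drug took. Despite priming, death at this dose can depend on both TLR4 and caspase-11. Someone claiming caspase inhibition could therefore be fooled by receptor blockade, and would need a challenge that also kills primed *Tlr4*−/− mice, perhaps 25 mg/kg.

You, however, are asking whether a swallowed dose protects. Your compound may well act through TLR4, but it would be orally active in that case too. Both explanations give the same answer to your question, so a harsher challenge would buy you nothing.

Go ahead at 10 mg/kg with your usual humane endpoints. If the treated group does better, report that oral dosing protects primed mice against this LPS challenge.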